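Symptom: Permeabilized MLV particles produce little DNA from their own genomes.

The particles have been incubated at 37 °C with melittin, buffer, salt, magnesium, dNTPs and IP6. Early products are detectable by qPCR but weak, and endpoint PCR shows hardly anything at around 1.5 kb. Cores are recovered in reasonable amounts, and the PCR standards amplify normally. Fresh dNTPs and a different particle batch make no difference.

Supplement the reaction with neutralized ATP or CTP to 6.7 mM final, keeping IP6 at 40–80 µM. Efficient synthesis in these particles takes millimolar ribonucleotides in addition to the DNA precursors. Do not substitute GTP, UTP or more IP6, since these preserve cores while leaving synthesis poor. For the same reason, good core recovery does not rule out a faulty mix.

Verify the fix by comparing long DNA in supplemented and unsupplemented tubes. The mechanism is unknown, and the need may differ at higher dNTP concentrations or other levels of free magnesium.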